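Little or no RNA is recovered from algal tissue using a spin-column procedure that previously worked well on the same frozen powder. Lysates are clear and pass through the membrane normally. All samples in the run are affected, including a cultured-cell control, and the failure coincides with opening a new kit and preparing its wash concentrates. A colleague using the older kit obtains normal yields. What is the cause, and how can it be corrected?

The most likely cause is that ethanol was omitted from a new wash concentrate, or added at the wrong volume or strength. RNA stays bound to silica only while the wash contains enough alcohol, so it is otherwise lost in the flow-through. The failed cell control and normal yields with the older kit point away from the tissue.

1. Check the wash bottles against their labels and compare liquid levels with the expected final volumes. A ticked lid is not proof, and 70% ethanol may have been used by mistake.
2. If ethanol was definitely omitted, add the stated volume of 96 to 100% ethanol, scaled for any concentrate already used. If the history is uncertain, replace the buffer.
3. Confirm by splitting one control lysate between two new columns, using the new washes on one and the older kit's washes on the other. Recovery with only the old washes identifies the fault.
4. If both fail, check that the correct alcohol was added to the lysate before binding, then test the old columns and lysis buffer in turn. Report a faulty lot to the supplier.

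Re-extract from the frozen powder once the control yield is normal, using the older kit meanwhile. Any saved flow-through may be salvageable by alcohol precipitation. Mark each bottle with the ethanol volume and date when preparing it.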